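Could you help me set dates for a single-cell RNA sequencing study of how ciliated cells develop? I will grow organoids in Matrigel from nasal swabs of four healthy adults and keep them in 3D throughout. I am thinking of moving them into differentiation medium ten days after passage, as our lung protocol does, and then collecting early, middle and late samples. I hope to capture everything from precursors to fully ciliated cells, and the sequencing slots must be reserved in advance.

Your late sample depends on nasal organoids ciliating on a lung timetable. Most stay solid during expansion, and those that never open make scarcely any visible motile cilia, so you could pay for a trajectory that lacks its endpoint.

Rehearse with one passage per donor, calling the end of your ten-day expansion day 0. Put a few wells straight into PneumaCult-ALI containing 10 µM DAPT. Give matching wells Advanced DMEM/F-12 until day 4 to widen their lumens, with nothing added except 1% each of HEPES, GlutaMAX and penicillin/streptomycin. Then move those into the same differentiation medium, where you can expect dense beating between days 10 and 14. Replace the media every two days.

The direct route could prove just as good, and the picture changes from lab to lab. On days 10 and 14, therefore, record what proportion of all the organoids are hollow and what proportion beat.

If pretreatment clearly wins, reserve slots for days 0, 4, 7 and 14. If it doesn't, schedule your collections around the direct switch.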